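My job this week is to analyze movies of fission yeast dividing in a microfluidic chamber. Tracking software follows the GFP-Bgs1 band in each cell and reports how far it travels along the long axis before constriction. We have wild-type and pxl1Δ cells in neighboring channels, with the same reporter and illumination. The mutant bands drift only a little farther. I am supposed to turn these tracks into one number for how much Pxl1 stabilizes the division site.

Rings in pxl1Δ cells slide less when Bgs1 carries an N-terminal GFP. My reporter therefore probably reduces the very movement I am tracking, however accurate the software is. Wild-type rings stay put anyway, so subtracting the neighboring channel will not remove the bias.

I need new movies with untagged Bgs1 and a separate ring marker, taking frames about every three minutes from spindle appearance. Before trusting that marker, I will check that marked and unmarked pxl1Δ cells have similar septum offsets by Calcofluor White staining. Cdc15-GFP is ruled out because it is lethal with the deletion.

The suppression is known from just one construct, so I should also measure ours. I will stain wild type and mutant with and without GFP-Bgs1 and count septa displaced by more than 10% of cell length. If the mutant's excess is reliably smaller with the tag across replicates, ours suppresses too.

Any number I hand over this week will be labeled as coming from GFP-Bgs1 cells and as probably understating Pxl1's contribution.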